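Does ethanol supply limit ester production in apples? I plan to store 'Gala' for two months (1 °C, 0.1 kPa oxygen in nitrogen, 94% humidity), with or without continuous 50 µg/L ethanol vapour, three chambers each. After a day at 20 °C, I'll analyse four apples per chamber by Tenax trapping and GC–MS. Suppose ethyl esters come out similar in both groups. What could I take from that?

You could conclude only that extra ethanol made no detectable difference in fruit that was almost certainly making plenty of its own. Ethanol could still limit ester production in normally stored apples.

At 0.1 kPa oxygen, 'Gala' is below its fermentation threshold. Over two months, both groups will accumulate ethanol, roughly hundreds of milligrams per kilogram or more, and one day at 20 °C will not clear it. Your vapour may add to that pool, but the controls are already ethanol-rich. Ethyl esters will probably be high in both, with further production limited by acyl-CoA supply or alcohol acyltransferase activity.

To answer your question, run the comparison with and without vapour at an oxygen level that avoids fermentation, such as 2 kPa or air. Measure tissue ethanol and acetaldehyde at removal and when trapping volatiles, and treat the chamber as the replicate. If ethyl esters rise with added ethanol against a low-ethanol control, supply was limiting.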